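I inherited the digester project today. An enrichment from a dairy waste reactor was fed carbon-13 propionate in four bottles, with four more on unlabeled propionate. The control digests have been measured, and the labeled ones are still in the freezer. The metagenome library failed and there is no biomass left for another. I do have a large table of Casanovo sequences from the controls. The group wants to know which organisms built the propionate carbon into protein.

My instinct is to put the whole table into a FASTA file and trust the decoys, but that would cost me real identifications. Wrong predictions may outnumber right ones roughly tenfold, and some will be same-mass near copies of real peptides. They were shaped to my spectra, so they can outrank the truth and pass error control. A propionate oxidizer's label would end up on a sequence belonging to nobody. Throwing that hit away later wouldn't give me the right one.

So the important decision comes before searching. I'll pool the control predictions and admit only those above 0.99. Some good sequences will go, but I may win back more by clearing out their rivals.

The frozen digests are probably heavily labeled. Sequencing copes with up to about 5% carbon-13 and fails by 25%, so I won't predict from them. I'll mix each equally with control peptides before injection to supply identifiable light forms.

Then I'll run MS-GF+ with cleavage disabled at 1% FDR, followed by MetaProSIP.

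I can't assume 0.99 is best, since it rests on a narrow range of communities. I'll also run complete searches at 0.95, 0.98 and 0.995, and look at which spectra switch sequence. Simply filtering my first hit list would hide every recovery. The winner is whichever gives the most labeled peptides that appear in two or more bottles and match proteins of plausible digester organisms.

For an error check, I'll add tryptic sequences from an organism that can't be present and calculate E(1 + 1/r)/(T + E). E is foreign identifications, T is target identifications, and r is foreign entries divided by target entries. I want about 1%. That won't catch near copies, so I'll also log the share without a reference match.

Last comes lowest common ancestor assignment, with leucine and isoleucine merged and three replicated peptides per taxon. Unassigned or oddly assigned labeled peptides get a similarity search. My report must say that rare members could be missing.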